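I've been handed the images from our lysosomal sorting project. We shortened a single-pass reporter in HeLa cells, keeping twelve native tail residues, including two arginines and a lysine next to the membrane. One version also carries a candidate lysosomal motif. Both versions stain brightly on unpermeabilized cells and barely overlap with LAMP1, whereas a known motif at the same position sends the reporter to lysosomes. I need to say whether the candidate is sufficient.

Could the cut itself be hiding a working motif? That can happen when a truncation ends flush with the helix and loses the basic residues that help seat it, leaving the protein in the endoplasmic reticulum. Ours keeps those residues and reaches the surface, so there is nothing to restore.

I'll do the usual analysis, measuring the background-subtracted fraction of reporter in lysosomes and comparing constructs across independent transfections. If the candidate matches the motif-free version, I'll report that it is not sufficient for lysosomal delivery in this reporter.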